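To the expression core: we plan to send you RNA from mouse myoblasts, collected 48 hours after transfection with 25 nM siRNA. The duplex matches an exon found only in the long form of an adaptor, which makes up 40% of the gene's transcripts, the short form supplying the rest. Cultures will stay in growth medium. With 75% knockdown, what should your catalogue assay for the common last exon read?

Any figure we gave you would depend on a component that you aren't aiming at. When one of a gene's products is pushed down, the others need not hold still. The cell may compensate, although that explanation is unproven, or the treatment may reach them indirectly.

Here the tempting answer is 70% of control, which counts the short form as unchanged. If it rose by half, however, our assay would read 100%, and you might discard a working duplex. If it fell to 0.6 of control, we would read 46%, a greater loss than removing all of the long form could explain.

In mammary epithelial cells, an siRNA matching one isoform often reproducibly raises or lowers the others, usually by less than the target, and the direction depends on the siRNA. We suspect the same in your myoblasts, but only a pilot can tell.

Please order assays for both forms alongside the common exon. Send three independent transfections for every duplex, with non-targeting controls and an extra control transfection to gauge noise. We'll report the long level T, the short level S and their ratio, treating a recurring shift beyond control variation as real. Expect the common exon to read about 0.4T + 0.6S.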